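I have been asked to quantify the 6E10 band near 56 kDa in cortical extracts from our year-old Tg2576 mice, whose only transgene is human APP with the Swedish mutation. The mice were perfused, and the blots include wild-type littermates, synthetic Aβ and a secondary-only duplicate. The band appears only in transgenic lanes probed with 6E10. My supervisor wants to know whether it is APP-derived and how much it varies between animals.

Do I need another genotype? When mice express human tau along with APP, I would add a tau-only transgenic, because such brain can give a roughly 55 kDa band with 6E10, possibly by cross-reaction. Our mice carry no human tau, so that control is unnecessary and wild-type littermates are the right comparison. I'll treat the band as APP-derived, measure it within the linear range and normalize to total protein. As usual, I'll use APP C-terminal and Aβ end-specific antibodies to distinguish an oligomer from an APP fragment.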